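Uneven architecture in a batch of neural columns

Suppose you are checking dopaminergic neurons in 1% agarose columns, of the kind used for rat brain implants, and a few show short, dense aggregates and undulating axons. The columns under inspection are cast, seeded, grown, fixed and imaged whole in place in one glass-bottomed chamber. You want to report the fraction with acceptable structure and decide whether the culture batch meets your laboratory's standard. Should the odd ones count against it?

A hasty report would dismiss these columns as delivery damage and so overstate the quality of the batch. The resemblance is understandable. Soft agarose-encased grafts put into rat brain through an open needle occasionally show compressed aggregates and wavy axons straight away, an effect known from a small body of qualitative histology. That is the setting in which a sealed, breakable needle sheath is the default.

These columns, however, stay in the chamber where they were cast. The possible sources of delivery compression are tissue pushing into the bore, loading into the needle and friction during release. A column that never enters a needle meets none of them. Its appearance belongs in the ordinary assessment of the batch.

Carry out that assessment as usual.

1. Take the laboratory's existing acceptance criteria for aggregate shape, axon length and separation of the cell body and axon zones.
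2. Image each column along its full length in the chamber, using your normal settings.
3. Measure the aggregate and the axon tract, and grade axon straightness on the usual scale.
4. Mark each column as passing or failing. Apply the same criteria to the dense or undulating ones as to their neighbors.
5. Divide the number passing by the total inspected, keeping the abnormal columns in the denominator.
6. Compare that fraction with the batch threshold, and enter it in the culture record with a description of the defects.

Count any odd column that misses the criteria as a failure, and accept or reject the batch on the resulting fraction.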